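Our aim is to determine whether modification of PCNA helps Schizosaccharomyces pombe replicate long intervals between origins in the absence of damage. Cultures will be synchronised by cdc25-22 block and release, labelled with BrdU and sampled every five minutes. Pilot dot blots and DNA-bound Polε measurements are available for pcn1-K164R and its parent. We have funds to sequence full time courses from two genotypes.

**Choice of strains.** We will sequence the parent and rad18Δ, which lacks the ubiquitin ligase but has intact PCNA. Using K164R would overstate the modification's contribution. Its slow bulk replication is not mirrored in rad18Δ, and its low bound Polε is not mirrored in either rad18Δ or the SUMO ligase mutant pli1Δ. We therefore regard it as probably hypomorphic, meaning partly functional, and will draw no conclusion about modification from the pilot.

**Attribution.** Because published findings are inconsistent, we will first check these relationships in the parent, the three single mutants and rad18Δ K164R. S-phase entry, progression and Polε binding will each be scored separately. A phenotype will count as ubiquitylation-dependent only when it appears in both rad18Δ and K164R and is no stronger in the double mutant. Those restricted to K164R will be reported as effects of the allele.

**Primary outcome.** Overall progress, G, will be the dot-blot signal relative to that of fully replicated cells. BrdU immunoprecipitate reads will be counted in 300 bp bins, normalised for depth and divided by unreplicated input to give enrichment. We will then calculate:

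Local fraction replicated = G × enrichment / fully replicated enrichment of the same bin.

Each bin will be fitted against G with a cumulative normal function, and genotypes contrasted at G = 0.25, 0.5 and 0.75. Matching progress exposes regional delays that totals conceal. We predict a lag in late intervals but none at early origins.

**Supporting outcomes.** Hydroxyurea-treated cultures will test for changed origin usage. We expect rad18Δ to have less PCNA on late S-phase chromatin and more gaps detectable by S1 nuclease. Extracts for ubiquitylation blots will be denatured to preserve the modification.

**Interpretation.** Agreement would be consistent with ubiquitylation holding PCNA on DNA while Polδ completes Okazaki fragments. It would neither establish that mechanism nor rule out redundant or other modifications.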